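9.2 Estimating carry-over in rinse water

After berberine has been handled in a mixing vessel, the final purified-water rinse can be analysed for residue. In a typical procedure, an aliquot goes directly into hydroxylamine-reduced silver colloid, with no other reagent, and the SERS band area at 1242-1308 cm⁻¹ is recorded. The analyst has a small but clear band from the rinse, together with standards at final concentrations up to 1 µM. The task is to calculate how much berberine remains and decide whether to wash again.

A small band can mean heavy contamination. Berberine drives the aggregation, so its signal rises from nothing at 0.1 µM to a maximum around 1 µM, then falls severalfold by 10-100 µM.

Before calculating, measure serial dilutions in fresh colloid at equal ages. A signal that rises or holds steady on dilution indicates excess. Strengthening extinction near 700 nm signals approach to the peak, which aggregation alone or monolayer estimates cannot locate. Dilute until the signal falls within the rising standards, then multiply by the total dilution. Confirm the peak position with your own colloid.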